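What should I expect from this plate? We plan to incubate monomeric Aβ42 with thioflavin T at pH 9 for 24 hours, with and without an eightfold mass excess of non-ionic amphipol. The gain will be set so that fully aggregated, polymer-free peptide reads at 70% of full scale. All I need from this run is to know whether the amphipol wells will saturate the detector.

**Best answer:** Your signal requires a probe to reach its target in company that could obstruct it. Obstruction makes plentiful material look scarce. In damaged mouse eggs recovering without microtubules, for instance, a stain for DNA breaks fades while the damage persists, probably because disorganised chromosomes exclude the labelling enzyme.

Likewise, Aβ42 monomer in this amphipol can form abundant fibrils with little fluorescence, possibly because polymer coats them. A claim of inhibition would therefore need imaging.

But that error matters only when you translate brightness into fibril content, and you are asking about brightness itself. Your wells may well contain hidden fibrils, and hiding them cannot push the detector over its limit. Expect a slight rise, far below the polymer-free wells. Keep your gain and run the plate as planned.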